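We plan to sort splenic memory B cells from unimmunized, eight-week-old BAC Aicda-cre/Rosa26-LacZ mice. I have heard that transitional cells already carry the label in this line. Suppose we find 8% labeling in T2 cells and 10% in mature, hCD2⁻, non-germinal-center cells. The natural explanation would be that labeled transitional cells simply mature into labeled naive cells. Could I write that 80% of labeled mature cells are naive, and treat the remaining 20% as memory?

No, those readings would support neither figure. In young mice of this line, T2 cells are indeed labeled about as often as mature cells, and you can say plainly that the label alone does not identify memory. Inheritance from developing cells likely explains part of the mature labeling, and perhaps most, but that origin remains unproven. Activation by commensal or self antigens could also contribute many cells. Dividing 8 by 10 gives a rough indication that has not been validated as a measure of ancestry.

Labs obtain different results here, so get your own values from about three unimmunized eight-week-olds. Include a Cre-negative littermate for gating, and measure germinal center labeling too.

If the values match your supposition, write: "Labeling was already present at the T2 stage, suggesting a developmental contribution to the labeled mature pool." Then require separate evidence of memory. Within the mature LacZ⁺hCD2⁻ gate, first try collecting IgG⁺ or IgA⁺ cells, and IgM⁺ non-marginal-zone cells bearing CD73, CD80 or PD-L2. Make no claim of purity, accept some loss, and build your experiments on that narrower population.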